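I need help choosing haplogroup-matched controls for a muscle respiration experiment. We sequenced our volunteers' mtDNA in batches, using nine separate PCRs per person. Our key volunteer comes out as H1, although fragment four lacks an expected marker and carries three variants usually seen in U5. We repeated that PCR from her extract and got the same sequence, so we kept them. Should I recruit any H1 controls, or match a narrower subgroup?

Hold recruitment, because she may be U5. Your repeat supports fragment four, but the other eight could belong to another volunteer. Since mtDNA does not recombine, two lineages divided by fragment suggest a mix-up.

From her original extract, freshly amplify and sequence fragment four with its overlaps, alongside at least one other fragment that distinguishes H1 from U5, preferably all eight. Assign each independently. If the majority changes, resequence her whole genome. If both lineages persist, investigate contamination or nuclear copies. Choose controls once fresh results from both sides agree.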